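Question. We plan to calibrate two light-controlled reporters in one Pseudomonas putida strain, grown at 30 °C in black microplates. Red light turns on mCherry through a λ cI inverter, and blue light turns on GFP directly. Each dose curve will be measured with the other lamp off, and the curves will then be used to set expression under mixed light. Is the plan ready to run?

Model answer. The plan treats an unlit circuit as idle, although that circuit works by inversion. An inverting stage makes most repressor when its output is off, so any side effects of the repressor should peak in the apparent resting state.

Here the whole GFP curve would be collected with cI high. In E. coli, a cI inverter in that state can lower a second circuit that has no designed cI target, by an unknown mechanism. If P. putida behaves similarly, which is only a suspicion, the calibration will underpredict GFP under mixed light, although reporter burden would suggest overprediction.

Extend the plan first. Tabulate expected cI for each condition, and measure both reporters across a grid of both intensities, including zero. At fixed blue light, compare background-corrected GFP per OD with and without red. Repeat with the red sensor lacking its inverter. If red raises GFP only when the inverter is present, the inverter is implicated, and settings should come from the full grid.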